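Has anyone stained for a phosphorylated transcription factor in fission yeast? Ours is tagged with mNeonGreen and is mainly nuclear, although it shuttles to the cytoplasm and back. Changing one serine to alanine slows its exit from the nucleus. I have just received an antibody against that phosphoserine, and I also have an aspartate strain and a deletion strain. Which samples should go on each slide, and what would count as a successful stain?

A phosphosite antibody reports only the modified fraction of a protein, and that fraction may be far from the brightest tag signal. Your slow-exiting mutant hints that phosphorylated molecules leave the nucleus, so wild-type nuclei could be blank on a good slide.

Try to catch those molecules by blocking nuclear re-entry, for example with a conditional import mutant, and confirm the shift with mNeonGreen. Compare blocked and unblocked cells, measuring intensity and tag overlap in nucleus and cytoplasm separately. Apply the same block to the alanine and deletion strains, removing any relatives that share the epitope.

Also blot the aspartate protein beside wild-type, phosphatase-treated and alanine samples. If it is specifically recognized, it may stain nuclei that wild type does not, because phosphatases cannot undo it. That would demonstrate antibody access.

Success then means that the mimic follows its tag and only blocked wild type gains cytoplasmic signal, with negatives staying quiet. This reasoning comes from a single membrane-protein antibody, so set cutoffs from your own repeats, and remember that the block might itself cause phosphorylation.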